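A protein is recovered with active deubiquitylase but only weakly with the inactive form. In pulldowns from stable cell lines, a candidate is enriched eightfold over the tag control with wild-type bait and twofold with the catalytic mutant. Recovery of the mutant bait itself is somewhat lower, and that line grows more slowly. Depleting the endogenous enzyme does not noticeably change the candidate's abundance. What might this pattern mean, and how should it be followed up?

The mutant pulldown may simply be less efficient, with lower bait recovery and less healthy cells exaggerating the difference. The mutant could also be holding ubiquitin that blocks binding. Either way, the candidate remains a possible substrate, since inactive enzymes often trap substrates but can also lose them.

1. Normalise candidate to bait across at least three replicates, and check its input level in both lines. If the fourfold gap disappears, there is little to explain. Matched, inducible expression for 16 to 24 hours avoids adaptation to a toxic mutant.

2. If the gap remains, blot the pulldowns for ubiquitin. Inactive enzymes, especially Cys-to-Ala mutants, can trap free ubiquitin or chains that may exclude substrates and partners. Strong mutant-specific bands at 8 to 17 kDa suggest this, in which case continue with wild type as bait. Restored binding after USP2 treatment of lysate, or with a Cys-to-Arg mutant, adds support, although USP2 will not remove free ubiquitin.

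3. If detection was by western, look for ubiquitylated candidate higher in the lane. Treating the beads with USP2 should collapse it into one band.

4. If neither explains it, compare localisation and binding of purified proteins, since the mutation may alter location or conformation.

Unchanged abundance after depletion does not exclude a substrate, because ubiquitin also controls activity and trafficking. Test directly with a denaturing ubiquitin pulldown after depletion and rescue with each form. If ubiquitylation does not respond, and recombinant enzyme does not deubiquitylate the purified candidate, pursue it as a partner or regulator, starting with an endogenous co-immunoprecipitation.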